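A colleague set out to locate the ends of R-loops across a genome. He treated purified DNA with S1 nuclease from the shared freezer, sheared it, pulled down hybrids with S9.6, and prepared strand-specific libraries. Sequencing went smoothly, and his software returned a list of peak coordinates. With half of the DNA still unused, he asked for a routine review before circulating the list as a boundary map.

Most people would reach for S1 first, since it digests single strands and readily cleaves across from a nick. However, the hybrid must also survive for the antibody to recover it. With S1, expect weaker enrichment, a less faithful strand-specific map, and boundaries that may be misplaced. Damage to the hybrid is a possible cause, though unproven. A brief incubation is no assured remedy, and there is no established offset to subtract.

He should repeat the work with mung bean nuclease, which trims away the unpaired strand and severs the junction while leaving most hybrids recoverable. The remaining DNA needs 5 U per 100 µl at 37 °C overnight, followed by phenol-chloroform cleanup, shearing to roughly 250 bp, S9.6 capture and single-stranded library preparation. Shearing creates random ends, so only stacked read starts should count as boundaries.

The signal should vanish after RNase H pretreatment, and peaks should match a parallel restriction library in locus and strand while usually being narrower. S1 might work under other conditions, but he would first have to show that on a synthetic junction of known position.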